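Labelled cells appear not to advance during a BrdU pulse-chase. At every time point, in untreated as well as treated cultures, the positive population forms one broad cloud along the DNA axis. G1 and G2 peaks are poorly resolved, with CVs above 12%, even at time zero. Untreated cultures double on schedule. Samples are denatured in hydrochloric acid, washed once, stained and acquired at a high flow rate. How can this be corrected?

Restore the DNA resolution first, starting with acid removal. The cultures are doubling, so the labelled cells are almost certainly advancing, but CVs above 12% hide the movement.

One wash probably leaves enough acid to impair staining. After denaturation, spin down, resuspend in 0.1 M sodium borate at pH 8.5 for two to five minutes, and wash twice in PBS with BSA. After antibody labelling, stain equal cell numbers for 30 minutes in 20 to 50 µg/mL propidium iodide with 100 µg/mL RNase A.

Fast acquisition also broadens peaks. Use the lowest flow rate, around 200 to 400 events per second, with a linear DNA scale and doublet exclusion. Rerunning a leftover tube slowly is the quickest test.

If peaks remain broad, compare with an aliquot stained without acid. Sharp peaks there implicate excessive denaturation, so try 2 M HCl for 10, 20 and 30 minutes at room temperature. Broad peaks in both suggest poor fixation or an instrument problem, so fix a single-cell suspension dropwise in cold 70% ethanol and run alignment beads.

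Aim for CVs around 5 to 6%, then repeat with a 20 to 30 minute pulse, thorough washout and sampling every two hours. Labelled cells normally span S phase initially and start appearing in G1 after roughly four to six hours. If resolution stays poor, EdU avoids denaturation altogether.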